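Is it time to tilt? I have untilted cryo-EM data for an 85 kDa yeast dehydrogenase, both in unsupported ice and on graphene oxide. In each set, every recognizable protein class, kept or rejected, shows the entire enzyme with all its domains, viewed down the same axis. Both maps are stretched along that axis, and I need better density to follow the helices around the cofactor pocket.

Yes, run a tilt test. Digging through existing particles first makes sense when unsupported ice gives a truncated map, because abundant partial molecules can mask whole ones in other orientations. Your enzyme is complete in both preparations and faces the same way, so there is no partial majority to remove, and merging would just repeat one view.

Record a small batch at 30–35° in thin unsupported ice. You will lose some signal, and success varies, but proteins this size can benefit. Commit to a full run once you see additional views with clear secondary structure and less stretching.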